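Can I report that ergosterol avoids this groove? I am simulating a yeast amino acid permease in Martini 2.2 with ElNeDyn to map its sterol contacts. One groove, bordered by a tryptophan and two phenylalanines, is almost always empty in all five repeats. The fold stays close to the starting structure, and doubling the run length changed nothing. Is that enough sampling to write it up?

**Best answer:** You could end up calling a real site empty. The elastic network holds the backbone, leaving those rings able to rotate out and block the groove in every repeat. Map your atomistic structure to beads, then compare each ring's distance to a core backbone bead against your trajectories. If one remains lipid-exposed, yet experimental structures and atomistic simulations place it inward, restart with it inward and restrain that distance for the entire run. Report both occupancies. How often this happens is unknown, and if your rings stayed put, the weak binding may be real.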